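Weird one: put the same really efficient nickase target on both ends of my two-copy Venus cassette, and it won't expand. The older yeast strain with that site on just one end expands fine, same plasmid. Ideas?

Having a strong nick at both ends is probably the problem. Expansion relies on a fork copying the repeat, breaking at a nick beyond it, and restarting in an earlier copy. Two efficient nicks may break both ends at once or stop the fork on its way in, though the mechanism isn't settled.

In order of likelihood, I'd consider these:

1. The two strong nicks are interfering. Keep the site where the older strain has it, replace the other with a different, moderate target, and express both guides. An unequal pair can beat the single nick. Start with a partner giving roughly a third to half the strong guide's solo expansion rate, measured in this cassette because position matters. Try a weak one too, since even a guide that does little alone can help.
2. Nicking has deleted a copy or removed the sites, especially if the added flanks form direct repeats. PCR across the locus before and after induction, then restart from an intact clone kept uninduced.
3. The new strain was wrong from the start, with only one Venus copy or a damaged target. Sequence the uninduced locus, checking site orientation too, since flipping a site changes which strand is nicked. Rebuild if needed.

Do the PCR and sequencing first. If the locus is intact, compare the unequal pair with each guide alone and both existing strains over three days of induction, using qPCR for copy number. Restored expansion after destroying the added PAM would confirm that the second site is responsible. If you just need more Venus copies, carry on with the older strain.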